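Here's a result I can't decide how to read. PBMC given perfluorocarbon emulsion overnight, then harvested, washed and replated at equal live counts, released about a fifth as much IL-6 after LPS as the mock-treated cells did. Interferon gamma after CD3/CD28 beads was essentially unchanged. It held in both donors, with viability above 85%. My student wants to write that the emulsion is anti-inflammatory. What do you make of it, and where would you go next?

My first bet is that you replated fewer monocytes. They make most of the IL-6, and overnight labeling can cut the recovered CD14+ fraction enough to explain your whole drop. Equal live counts, good viability and normal T cell interferon gamma would all miss that, so "anti-inflammatory" is premature.

Repeat in low-attachment plates, harvest with cold PBS/EDTA, and inspect the wells, since even these may retain cells. It's unclear whether loaded monocytes stick or just lose surface CD14, so count them in both arms using CD33 and HLA-DR as well as CD14. Alongside, stain intracellular IL-6 after four to six hours of 100 ng/mL LPS with brefeldin A, gating without relying on CD14.

Fewer monocytes responding normally means cell loss. If numbers hold but each responds less, suspect endotoxin tolerance: test the emulsion for endotoxin and the overnight supernatant for IL-6. If both are clean, try a dose response on purified monocytes from several more donors, with a surfactant-only control, before claiming suppression.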